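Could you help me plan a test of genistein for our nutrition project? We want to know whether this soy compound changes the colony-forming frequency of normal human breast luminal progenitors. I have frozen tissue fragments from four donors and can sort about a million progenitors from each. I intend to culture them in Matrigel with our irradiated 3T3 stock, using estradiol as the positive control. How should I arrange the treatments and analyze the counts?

The customary setup carries feeders over from the colony assay into the gels, but feeders can almost double progenitor frequency without any hormone. Estradiol's roughly twofold effect then dwindles to very little, and a weaker estrogen could be missed. Leaving them out of the gels is your most important change.

1. Preculture for three days, sort, and measure each donor's starting colony frequency.
2. Set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well of a 96-well plate. Add 50,000 progenitors alone, which should be enough for them to persist. Pilot survival before using fewer cells or uncultured ones.
3. Grow for seven days in phenol red-free SF7 containing 100 µg/mL bovine pituitary extract.
4. Remove the extract and give seven days of vehicle, genistein or 10 nM estradiol, each with and without 500 nM fulvestrant. Match solvents. Feeding every two to three days is sensible, though untested.
5. Dissociate, count viable cells, and run identical colony assays on feeders.
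6. Calculate frequency as colonies divided by epithelial cells plated. For absolute expansion, use (final frequency × cells recovered) / (starting frequency × cells seeded).
7. Inspect the controls. Vehicle well above the starting frequency suggests background stimulation. Fulvestrant should erase the estradiol gain, while a drop below vehicle could mean residual estrogen or poor viability.
8. Give spare established gels 48 hours in phenol red-free medium with 5% charcoal-stripped serum, followed by 24 hours of estradiol or vehicle. Measure PGR, GREB1, H19 and ESR1 together, and consider sampling treatment day seven too. PGR generally responds, but labs see different patterns, so do not drop a donor solely for flat PGR and TFF1.

This advice rests on limited estradiol work, with mixed results elsewhere. Check it by repeating one donor's treatments with 200,000 feeders per well, keeping the progenitor number unchanged.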